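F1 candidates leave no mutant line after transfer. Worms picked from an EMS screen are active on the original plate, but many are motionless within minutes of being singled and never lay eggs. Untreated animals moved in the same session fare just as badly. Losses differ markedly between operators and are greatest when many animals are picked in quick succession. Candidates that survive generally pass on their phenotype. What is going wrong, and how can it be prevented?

The worms are most likely being burned by a pick that has not cooled after flaming. The untreated animals rule out EMS, and collapse within minutes points to injury during transfer. Heat fits best because the pause after flaming varies between operators and shrinks when they hurry.

After flaming, wait a few seconds and touch the tip to bare agar before collecting bacteria or a worm. Any hiss or melted mark means it was still too hot. Thin platinum wire, about 0.25 mm, cools quickly, so replace thick wire or other metals. For long sessions, alternate two picks, and keep open plates away from the burner.

Rough handling is the next possibility. Flatten and smooth the tip, lift each worm from above with a sticky dab of bacteria, and let it crawl off at the edge of the new lawn without pressing. Drying can also kill when several worms are collected on one pick, so move one at a time, within a few seconds, onto plates already labelled and at room temperature.

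To tell these apart, have the operator with the worst losses single 20 untreated worms at full speed as usual, and 20 with a pick flamed once and left to cool completely, using the same batch of plates. Score movement after ten minutes and egg laying over two days. If the cold pick cures the problem, it was heat. If losses persist, watch the transfers: extruded gut or gonad indicates crushing, while shrivelled animals suggest drying. An eyelash, or a drop of M9 in a glass pipette, is a gentle fallback.

Until everyone can transfer controls with almost no losses, give the candidates to your best operator. Keep the original screening plates too, because a lost adult candidate may already have laid eggs there, and you may recover the mutation among its progeny. Since the survivors transmit their phenotypes, the screen itself needs no change.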